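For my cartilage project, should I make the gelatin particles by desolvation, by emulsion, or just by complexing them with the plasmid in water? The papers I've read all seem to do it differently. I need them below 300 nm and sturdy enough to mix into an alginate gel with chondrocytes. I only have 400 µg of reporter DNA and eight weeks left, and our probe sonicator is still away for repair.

I'd use two-step desolvation, then load the plasmid onto the finished particles. It needs no sonicator, routinely gives crosslinked particles below 300 nm, and lets you optimise without spending DNA. Emulsions need high shear, and unstabilised complexes may fall apart in alginate.

- Dissolve 1.25 g of type A gelatin in 25 mL of warm water, add 25 mL of acetone and discard the supernatant.
- Redissolve the sediment in 25 mL of water at 40 °C, adjust to pH 2.5 to 3, and drip in roughly 75 mL of acetone with stirring until persistently opalescent.
- Add 200 µL of 25% glutaraldehyde in a hood, stir overnight, quench with glycine and wash three times.
- Check size and charge, then test 20:1 to 100:1 particle to DNA mass ratios on an agarose gel. If binding is weak, cationise with cholamine and EDC.

Allow two weeks for blank particles, two for loading and monolayer tests (100 µg of DNA), and three for gels (200 µg), keeping the rest in reserve.

For a crosslinker-free alternative, vortex 100 µL each of type A gelatin (3 mg/mL) and plasmid (100 µg/mL) in water at 37 °C, as hot mixing gives large, uneven particles. Then stabilise with four cycles of 55 °C (30 minutes) and ice (5 minutes). Survival in alginate is uncertain, so check for DNA leakage.

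Alginate can trap cationic particles, so also try incubating them with the chondrocytes for four hours before encapsulation. Include a lipid control, which doubles as your fallback if nothing expresses by week four.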